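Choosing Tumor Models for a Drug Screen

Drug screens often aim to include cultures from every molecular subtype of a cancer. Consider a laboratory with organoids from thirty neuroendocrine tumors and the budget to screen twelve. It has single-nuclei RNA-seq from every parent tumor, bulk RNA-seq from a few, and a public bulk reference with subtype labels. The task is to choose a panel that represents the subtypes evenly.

A balanced panel requires correct labels for the parent tumors, and the default source for those labels is the neoplastic population. Nuclear preparations do not preserve each cell type's contribution to tissue RNA. If everything is summed, a fibroblast-rich preparation may be filed beside fibroblast-rich references, and its organoid will occupy another subtype's place.

Use markers and inferred chromosomal gains and losses to separate neoplastic from normal nuclei. For each parent, add the raw neoplastic counts, retaining an unfiltered sum for comparison. Quantile-normalize each set to the reference's log values and adjust for platform while protecting genotype differences. Center the subtype-defining genes to match the reference, place the profiles in its existing embedding and label them by their neighbors. Choose organoids whose parents have stable neoplastic calls supported by subtype markers and centroid correlations. Allot no places to a cluster defined by adjacent normal tissue.

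Subtypes that differ in vascularity may still be recognizable this way, although those defined chiefly by stromal or immune expression may not. Reports from different groups are mixed, so compare both sums with the available bulk pairs before committing the panel.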